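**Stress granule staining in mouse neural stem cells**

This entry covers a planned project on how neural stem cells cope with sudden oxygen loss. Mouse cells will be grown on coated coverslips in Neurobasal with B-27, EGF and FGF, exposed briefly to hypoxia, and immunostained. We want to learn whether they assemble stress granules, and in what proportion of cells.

A granule count describes cells in a particular medium at the moment of fixation. Human U3024 and U251 glioblastoma cells form granules within one to two hours below 1% oxygen in pyruvate-free DMEM, while Neurobasal may block the response. Testing only growth medium could therefore make capable cells look incapable. Whether mouse neural stem cells behave likewise is unsettled, so use the glioblastoma conditions as a starting point, with the checks below.

1. About an hour before hypoxia, move coverslips into serum-free, high-glucose DMEM with glutamine and no sodium pyruvate. This timing comes from U3024, so check that the mouse cells stay attached and healthy.
2. Keep a second set in growth medium, and put a third in the same DMEM plus 1 mM pyruvate. Pyruvate is the probable inhibitor, but the switch also removes antioxidants and growth factors, and the add-back separates these effects.
3. Prepare a normoxic partner for each set. This reveals any granules caused by the medium change alone.
4. Withdraw half the liquid from every dish, then flush the hypoxia chamber with nitrogen for ten minutes. This limits dissolved oxygen and brings the chamber below 1%.
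5. Expose separate chambers for one and two hours, reflushing the latter halfway. These times cover both glioblastoma lines.
6. Fix as soon as each chamber opens. U251 cells lose all their granules within 15–30 minutes of reoxygenation, and these cells could be just as quick.
7. Score the percentage of cells with cytoplasmic foci containing both TIAR and G3BP2. Requiring two markers helps to exclude stray specks.
8. Keep growth medium for the project if it gives a clear response, since it disturbs the cells least. If only the DMEM supports hypoxic granules, adopt the full switch and report the medium with every count.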